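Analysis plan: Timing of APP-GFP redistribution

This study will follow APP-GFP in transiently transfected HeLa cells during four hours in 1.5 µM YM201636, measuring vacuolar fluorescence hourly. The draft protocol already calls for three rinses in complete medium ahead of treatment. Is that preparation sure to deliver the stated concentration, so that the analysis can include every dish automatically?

Rinsing works in transfected HeLa cells, but it does not guarantee the dose. YM201636 has been seen informally to precipitate easily amid transfection reagents, and rinses cannot remedy a faulty stock or any poor solubility of the drug itself. Nor will vacuolar fluorescence verify delivery, as 100 nM produces a little in four hours.

We will retain a minimum of three complete-medium rinses, dose in fresh medium, and screen each dish microscopically before analysis. Dishes showing precipitated drug will be excluded and repeated.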